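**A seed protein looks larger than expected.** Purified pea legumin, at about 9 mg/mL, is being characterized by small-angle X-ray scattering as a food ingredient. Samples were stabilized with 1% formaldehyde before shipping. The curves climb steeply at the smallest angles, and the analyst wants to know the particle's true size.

**Suspect the fixative first.** This concentration can aggregate isolated protein within 10 minutes, exaggerating its size. Start again from unfixed stock in amine-free buffer near pH 7.4. Apply freshly dissolved BS³ at 1 mM for 30 minutes, and quench with 20-50 mM Tris, pH 8. Curves typically hold for up to an hour in 1-10 mM BS³, but only about 20 minutes in 0.1% formaldehyde. Because experience covers few proteins, compare against untreated legumin after background subtraction, and accept only preparations with no added intensity below about 0.5 nm⁻¹.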